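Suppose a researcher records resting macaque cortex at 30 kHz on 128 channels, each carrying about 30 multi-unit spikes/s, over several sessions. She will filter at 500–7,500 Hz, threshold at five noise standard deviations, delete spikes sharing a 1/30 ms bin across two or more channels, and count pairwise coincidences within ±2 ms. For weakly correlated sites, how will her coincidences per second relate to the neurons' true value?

The deletion targets shared artefacts, but it also removes real spikes that share a bin by chance. Each channel has a 30/30,000 = 0.001 probability of firing per bin. The probability that at least one of the other 127 channels fires alongside a given spike is therefore 1 − 0.999^127, or about 12%. A coincidence needs both spikes to survive, which happens about 0.88² ≈ 78% of the time. Emptying the zero-lag bin costs roughly another 1%, and population-wide firing fluctuations would increase the loss.

Her coincidence rate will therefore be roughly 20–25% below the true value, about 2.8 per second instead of 3.6 for nearly independent sites.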